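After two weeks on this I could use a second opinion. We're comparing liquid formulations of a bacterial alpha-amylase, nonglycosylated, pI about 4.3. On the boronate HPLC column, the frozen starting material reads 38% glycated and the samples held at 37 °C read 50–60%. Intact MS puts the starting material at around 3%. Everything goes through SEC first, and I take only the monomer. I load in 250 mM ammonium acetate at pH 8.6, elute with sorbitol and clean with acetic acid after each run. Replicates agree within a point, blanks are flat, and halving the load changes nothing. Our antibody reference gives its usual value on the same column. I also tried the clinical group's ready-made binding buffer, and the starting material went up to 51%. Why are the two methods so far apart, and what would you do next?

Trust the MS. Your 250 mM ammonium acetate is probably making unmodified amylase stick, perhaps by screening repulsion between the acidic protein and negatively charged boronate. Your antibody reference doesn't control for that. Clinical buffers often contain magnesium, which can worsen it, so check that recipe.

Using the starting material, lower the ammonium acetate to 100 mM at pH 8.6, without magnesium. Go lower only if replicates still agree. If binding persists, titrate in 10 to 50 mM Tris to suppress weak interactions. Aim for about 3% bound, checking both fractions of a 37 °C sample by MS to confirm that glycated protein is selectively retained. Elute with about 400 mM sorbitol, since less can leave protein behind.

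If neither lower salt nor Tris helps, try native MS for bound starch fragments, which could survive SEC but escape denaturing MS.

Meanwhile, compare the formulations by intact MS, with peptide mapping as backup. Don't subtract the 38%, because deamidation or unfolding at 37 °C could change the background.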